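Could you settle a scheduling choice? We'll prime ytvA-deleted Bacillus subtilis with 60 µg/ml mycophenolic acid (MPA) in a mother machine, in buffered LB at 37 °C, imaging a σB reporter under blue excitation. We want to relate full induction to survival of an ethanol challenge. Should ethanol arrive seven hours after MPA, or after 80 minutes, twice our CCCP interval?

Blue light activating σB is the usual worry, but you have deleted its sensor, YtvA. My concern is stretching a fast treatment's schedule by a guessed factor. A slow response can overrun that margin and be taken for failure. Normal mouse brain slices infected with prions can still look undamaged at an endpoint adapted from faster slices that overproduce prion protein, although they degenerate later.

Likewise, doubling your CCCP interval would test barely primed cells, and you might conclude that induction offers no protection.

Choose seven hours. The gap is about tenfold: 40 µM CCCP gives a transient response, half-maximal near 20 minutes, while MPA takes about 190 minutes and remains high. Seven hours is an extrapolation, so check it in a 10-hour run without ethanol. Score the last four to six frames before the challenge, subtract baseline, and confirm that the mean is flat across them.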